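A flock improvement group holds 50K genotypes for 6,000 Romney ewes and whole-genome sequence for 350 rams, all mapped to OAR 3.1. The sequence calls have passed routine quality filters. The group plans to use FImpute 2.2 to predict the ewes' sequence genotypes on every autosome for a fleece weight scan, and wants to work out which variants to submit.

Ordinarily one submits every filtered variant, but that assumes array markers distinguish haplotypes everywhere. Duplicated or highly polymorphic DNA inflates variant calls while hindering probe design. Many unknowns then rest on few markers, so accuracy falls and FImpute may abandon the chromosome. Therefore, count both per megabase beforehand, and flag variant-rich, marker-poor windows against chromosome medians. Exclude those that block a run, and keep the others flagged. Here, remove chromosome 10's 70–74 Mb from both genotype sets and the map, renumber, and report it untested. Evidence for that interval is limited, so check your own counts.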